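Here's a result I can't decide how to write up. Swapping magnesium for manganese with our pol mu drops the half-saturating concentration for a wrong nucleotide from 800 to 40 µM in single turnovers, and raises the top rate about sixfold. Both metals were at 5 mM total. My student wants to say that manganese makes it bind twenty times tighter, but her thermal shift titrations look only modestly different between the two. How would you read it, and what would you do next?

I'd write that manganese lowers the single-turnover Km twentyfold and raises misincorporation efficiency about 120-fold. Your student may be right about overall affinity, since slow misincorporation often lets binding equilibrate. However, that constant includes any rearrangement before chemistry, so it needn't mean tighter initial binding. Even a clean hyperbola can also hide another concentration-dependent step that moves the midpoint away from the overall Kd, so an affinity claim needs its own measurement.

The thermal shifts are weak evidence either way. They measure stabilization at the melting temperature, where the DNA may have dissociated, and the size of a shift doesn't translate directly into affinity.

I'd do the following, in order:

- Check free metal, because dNTP chelates it roughly one to one. At the millimolar nucleotide concentrations needed for the magnesium curve, 5 mM total may leave too little and distort both fitted values. Repeat with equimolar metal added with the nucleotide, at perhaps 1 and 5 mM excess, using fresh manganese solution.
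- Measure binding to the enzyme-DNA complex at the reaction temperature, by fluorescence or, if protein is plentiful, ITC. Start far below each Km, since binding may saturate before the rate does. A nonreactive nucleotide analogue preserves the 3′-OH, while a dideoxy primer preserves the real nucleotide, though either can alter affinity.
- Run the correct nucleotide with both metals, which you need before claiming reduced fidelity.

If direct binding also shifts about twentyfold, she can say it binds tighter. If it shifts much less, or can't be measured, keep the Km wording and lead with efficiency. Report any measured Kd separately, stating the primer and nucleotide used.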